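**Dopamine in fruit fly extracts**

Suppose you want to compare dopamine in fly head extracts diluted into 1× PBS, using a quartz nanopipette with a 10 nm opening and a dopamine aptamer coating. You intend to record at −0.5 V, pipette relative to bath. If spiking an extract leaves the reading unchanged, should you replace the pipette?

Keep it, and examine the other polarity. In PBS, this sensor responds on its low-current, positive branch, so a negative-bias reading can miss binding. Dopamine lowers that current by about a tenth at saturation. Direction needs measuring, since equally charged serotonin raises its own sensor's current.

The dopamine response also holds in serum and neurobasal medium, but fly extract needs checking. Sweep from −0.5 to +0.5 V in repeated blanks and spiked, highly diluted extract, alongside a scrambled-sequence tip. Compare changes with blank drift, and begin by calibrating fractional current change at +0.5 V.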